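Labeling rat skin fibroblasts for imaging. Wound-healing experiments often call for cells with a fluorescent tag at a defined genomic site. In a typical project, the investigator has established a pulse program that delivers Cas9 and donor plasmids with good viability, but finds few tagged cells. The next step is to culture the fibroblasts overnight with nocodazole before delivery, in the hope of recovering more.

Pulse tolerance depends on the cell's condition. Nocodazole-arrested fibroblasts may mostly die at a voltage that untreated cells withstand. After a 15-hour arrest, begin about one-sixth lower, for example at 250 V instead of 300 V.

Because pretreatment improves integration only marginally, it may be better to pulse untreated cells normally with 70 µg/ml nocodazole in the cuvette, which can increase apparent knock-in severalfold. Published experience is mixed, and these values are untested in rat cells or endogenous genes. Verify survival against unpulsed cells and integration against a DMSO control.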